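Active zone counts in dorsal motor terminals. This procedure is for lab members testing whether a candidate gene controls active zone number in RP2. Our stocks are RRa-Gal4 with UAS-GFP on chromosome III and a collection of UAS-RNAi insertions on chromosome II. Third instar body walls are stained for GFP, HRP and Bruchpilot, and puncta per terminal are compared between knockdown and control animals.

1. Put the driver in both parents. Build RNAi/RNAi; driver/driver flies with double balancers and mate them to driver/driver flies. Two driver-GFP copies label RP2 on muscles 2, 9 and 10. A direct outcross gives one copy, which at this stage labels essentially only aCC on muscle 1 and risks a false negative for RP2.
2. Use Tubby or fluorescent balancers if parents remain balanced, because you must reject single-copy animals as larvae.
3. Keep controls homozygous for the driver too, so that Gal4 and GFP dosage cannot explain a difference.
4. Stain a trial batch under your final conditions and log the proportion of hemisegments labeled at each muscle. Support for the two-copy rule is qualitative, and findings elsewhere are inconsistent.
5. Check depletion of the target in RP2, which lies posterior to aCC in the nerve cord. GFP alone neither proves nor excludes knockdown.
6. Count puncta only within terminals traced to RP2, because neighboring inputs also contain Bruchpilot.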